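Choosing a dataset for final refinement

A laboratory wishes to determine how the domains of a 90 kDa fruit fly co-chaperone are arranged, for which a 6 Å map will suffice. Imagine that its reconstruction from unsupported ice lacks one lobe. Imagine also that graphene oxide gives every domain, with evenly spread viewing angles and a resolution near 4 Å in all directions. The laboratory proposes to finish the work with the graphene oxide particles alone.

The proposal is sound. Discarding a truncated dataset is costly when the complete particles on the support lie in too few orientations. Human kinesin-binding protein is the known example. Its graphene oxide map is smeared, while its unsupported data conceal a small intact population with the views needed to repair it. For that protein, one removes the prevailing partial classes, repeats 2D classification with more classes and combines the intact particles from the two preparations. Tilting by 30–35°, at some cost in signal, is the fallback if gaps persist.

All of that effort serves to fill in missing directions, and the co-chaperone has none to fill. Its map is whole, equally resolved along every axis and comfortably better than the 6 Å required. Whether its unsupported data hold any intact molecules, and why the lobe disappears there, would not alter the choice of dataset.

The laboratory should therefore archive the unsupported images, report the directional resolution as usual and fit the domains into the graphene oxide map.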